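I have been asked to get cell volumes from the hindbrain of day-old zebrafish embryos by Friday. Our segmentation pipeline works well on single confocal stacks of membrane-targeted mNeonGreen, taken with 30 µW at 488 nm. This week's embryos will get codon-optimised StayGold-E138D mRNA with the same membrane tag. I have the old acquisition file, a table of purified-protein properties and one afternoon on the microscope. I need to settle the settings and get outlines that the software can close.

Faint outlines will merge neighbouring cells and inflate my volumes, so signal comes first. The table suggests that I could lower the power, and staying at 30 µW feels cautious. Yet even that would leave me about twofold short. In embryos like these, E138D gives roughly half the signal of mNeonGreen. mStayGold only draws level, and mBaoJin is dimmer too. What these proteins offer is slow bleaching, so I have no reason to skimp on a single stack.

I will start at 60 µW. That factor comes from one confocal system, so I should check it. I will inject each green mRNA with membrane-tagged mScarlet3 mRNA, about 40 pg each, and image three fields in about 20 embryos per construct at identical settings. After subtracting laser-off backgrounds, I will average green/red within each embryo. Dividing the E138D mean by the mNeonGreen mean gives B, and below saturation I need 30 µW divided by B. Before segmenting the batch, I will confirm that the raw outlines look as strong as our old ones.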